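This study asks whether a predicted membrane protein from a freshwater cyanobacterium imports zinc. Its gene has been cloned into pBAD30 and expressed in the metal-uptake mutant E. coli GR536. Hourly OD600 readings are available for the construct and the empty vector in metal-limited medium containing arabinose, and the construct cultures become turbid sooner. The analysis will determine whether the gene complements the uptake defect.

Scoring this head start as complementation could mistake reduced lysis for zinc uptake. GR536 harbours prophage ϕ80, and intact pBAD30 raises phage output by roughly a thousandfold or more. Even an irrelevant insert can relieve the lysis.

**The reference will be validated first.** We will add plasmid-free, inactive-insert and cloning-site-deleted cultures. If empty vector alone lags, the apparent rescue will be treated as a probable artefact.

**Early growth will be resolved.** Readings will be taken every six minutes in limited and replete media, plotted linearly, and examined for dips below about OD600 0.25.

**Phage will be measured.** Supernatants collected around the dip will be titrated on sensitive and matched ΔfhuA lawns, with parallel viable counts. Titres cannot be used to correct densities.

**The final comparison will use a repaired system.** Host resistance cassettes will be excised with FLP. Because ϕ80 remains, the inactive-insert reference must match plasmid-free growth without collapse. Complementation will require an advantage over that reference specifically under metal limitation, and zinc import will require direct uptake measurements.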